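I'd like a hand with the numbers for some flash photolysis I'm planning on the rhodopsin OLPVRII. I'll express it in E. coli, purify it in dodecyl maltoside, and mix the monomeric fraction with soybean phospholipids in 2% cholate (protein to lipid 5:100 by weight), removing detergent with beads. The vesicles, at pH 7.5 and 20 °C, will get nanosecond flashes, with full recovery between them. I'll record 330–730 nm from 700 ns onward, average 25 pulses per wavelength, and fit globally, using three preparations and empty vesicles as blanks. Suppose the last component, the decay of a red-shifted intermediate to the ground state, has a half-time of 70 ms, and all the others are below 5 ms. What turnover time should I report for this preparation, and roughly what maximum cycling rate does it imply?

The 70 ms is a half-time, whereas the cycling rate depends on the mean lifetime. For an exponential decay, that is 70 ms divided by ln 2, or about 101 ms. Every other step is at least 14 times faster and adds at most about 7 ms, so the final decay dominates.

Might soybean lipids, or starting from monomers, alter the photocycle? Lipids and oligomeric state can shift rhodopsin kinetics, which would matter if you were claiming a rate in the native membrane. You are reporting on these vesicles, though, and measuring their return to the ground state directly. Any such effect is already in your number, and the order of the fast intermediates would barely affect it.

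Report a turnover time of about 0.1 s (rate-limiting half-time 70 ms) in soybean phospholipid vesicles at pH 7.5 and 20 °C, with the spread across your three preparations. That implies a maximum of roughly 10 cycles per second per molecule under saturating light.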